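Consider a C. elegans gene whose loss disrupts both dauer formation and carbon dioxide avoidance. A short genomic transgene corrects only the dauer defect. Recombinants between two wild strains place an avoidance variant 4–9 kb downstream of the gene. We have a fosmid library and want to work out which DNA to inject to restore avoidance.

Let R be the elements required for avoidance, and D the sites that differ between strains. Crosses detect only sites in D, so members of R that are invariant produce no signal. Rescue, however, requires all of R. The mapped interval therefore sets no outer boundary on either side.

Since partial rescue suggests distant elements, co-inject overlapping fosmids, which can recombine, covering roughly 25–40 kb both upstream and downstream. Compare them with each fosmid alone. That range rests on one locus, so once avoidance is restored, trim each end to find your own boundaries.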